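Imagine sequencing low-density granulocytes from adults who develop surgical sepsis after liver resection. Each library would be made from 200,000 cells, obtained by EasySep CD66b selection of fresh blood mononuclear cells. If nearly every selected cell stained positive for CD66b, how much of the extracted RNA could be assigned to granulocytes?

In adult surgical sepsis, this selection captures CD66b-low CD14⁺ monocytic cells alongside granulocytes, so CD66b positivity counts both. Stain for CD14 too, and measure the monocytic fraction, f.

Let each granulocyte yield one unit of RNA and each monocytic cell r units. Their contributions are then 1 − f and fr, making the monocytic share fr/(fr + 1 − f). Purely illustrative values of f = 0.1 and r = 3 give one quarter, leaving granulocytes three quarters.

If your calculated share would affect interpretation, attribute the library to both populations.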